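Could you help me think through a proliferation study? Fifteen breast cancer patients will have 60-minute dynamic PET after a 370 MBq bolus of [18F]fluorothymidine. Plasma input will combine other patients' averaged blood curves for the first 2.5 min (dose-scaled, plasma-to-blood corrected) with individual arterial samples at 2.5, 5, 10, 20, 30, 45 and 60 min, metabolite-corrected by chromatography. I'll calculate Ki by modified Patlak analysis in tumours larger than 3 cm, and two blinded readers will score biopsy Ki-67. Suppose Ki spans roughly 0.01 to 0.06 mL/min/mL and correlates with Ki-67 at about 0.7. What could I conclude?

I start with what Ki responds to. FLT enters through nucleoside transporters and is trapped by thymidine kinase 1, which rises in S phase. It is barely incorporated into DNA, so I am measuring thymidine salvage. Circulating glucuronide is handled by the chromatography, Patlak analysis largely separates trapping from blood and reversible tracer, and tumours above 3 cm limit partial-volume losses.

Could the borrowed early curve create the spread? The Patlak slope depends on the integrated input and later plasma concentrations, with little sensitivity to peak shape. If the first 2.5 minutes supply roughly a fifth of the integral, a 25% error there changes the total by about 5%. I would expect Ki errors of a few percent, perhaps 10%, against a sixfold range. They also have no obvious reason to track Ki-67.

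What if trapping were unrelated to proliferation? Differences in perfusion and transport could still spread Ki, but I would expect a correlation near zero unless delivery itself tracked Ki-67. It may contribute somewhat, but these Ki values are well below typical breast tumour blood flow, roughly 0.3 mL/min/mL, so flow is unlikely to dominate.

I would conclude that FLT Ki is a meaningful noninvasive correlate of proliferation in these large breast tumours. A correlation of 0.7 accounts for about half the variance, with a rough 95% interval of 0.3 to 0.9 in fifteen patients. That supports broadly ranking tumours, though precise individual Ki-67 prediction, smaller lesions and treatment monitoring would need their own validation.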